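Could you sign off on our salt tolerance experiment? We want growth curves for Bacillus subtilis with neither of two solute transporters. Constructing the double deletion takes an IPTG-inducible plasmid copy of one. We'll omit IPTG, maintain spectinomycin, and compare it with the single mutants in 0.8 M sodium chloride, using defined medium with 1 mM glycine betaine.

Unknown osmoprotectants from yeast extract won't trouble you, as your medium is defined. However, you are leaving the scaffolding on a finished strain. Needing it for assembly doesn't prove that the strain can't stand alone, and while it stays, it can affect what you measure.

A few transporters made without IPTG could accumulate betaine, making the double mutant seem more tolerant than it is. Spectinomycin and plasmid load muddy the curves further.

Spend several days trying to cure it before you rely on depletion. Keep a frozen reference, dilute parallel LB cultures 1:1,000 daily without either additive, and pick the earliest spectinomycin-sensitive colonies. Use PCR to confirm the deletions and plasmid loss. Sequence parent, uncured and cured strains, and test any unplanned mutation by both complementation and separate disruption. If the null proves healthy and unsuppressed, run it beside plasmid-free wild type and single mutants, with and without salt, leaving out antibiotic and inducer.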